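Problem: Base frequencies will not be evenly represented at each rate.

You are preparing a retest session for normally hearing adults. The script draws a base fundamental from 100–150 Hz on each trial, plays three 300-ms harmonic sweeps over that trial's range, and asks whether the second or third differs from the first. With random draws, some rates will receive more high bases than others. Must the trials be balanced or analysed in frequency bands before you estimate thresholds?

Diagnosis: An uneven draw matters when the base affects the answer. That is the case when someone hears one shallow sweep and names its direction. Adults then gain around 40 percentage points on rises, and lose about as much on falls, as the base climbs from 100 to 150 Hz. A surplus of high bases would distort the scores for each direction.

Your script asks for a comparison among three sweeps that occupy the same range. Overall height cannot favour either candidate, and accuracy in this task changes by 5 points at most over those bases. A chance imbalance will shift a rate's score by only a fraction of that. Dividing trials into bands would leave fewer observations for each curve and make the thresholds noisier.

Action: No rebalancing or correction is needed. Leave the random draw as it is, pool all bases at each rate, and fit the usual psychometric curves. Take each adult's threshold at d′ = 0.77 and use it in the retest comparison.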